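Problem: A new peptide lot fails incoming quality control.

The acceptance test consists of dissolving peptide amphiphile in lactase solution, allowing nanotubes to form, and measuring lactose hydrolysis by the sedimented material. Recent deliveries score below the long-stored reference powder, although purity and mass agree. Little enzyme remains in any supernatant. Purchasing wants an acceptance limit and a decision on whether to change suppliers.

Likely cause: The test may reward powder that has partly assembled in storage. Fresh powder can supply more free monomer, which may inhibit an enzyme that tolerates completed tubes. A limit based on these scores could reject good peptide.

Check: Compare the lots by electron microscopy. Measure lactase activity without peptide and with equal concentrations of newly dissolved peptide or isolated tubes. This matters because the evidence for inhibition comes from RubisCO and only a few peptides.

Remedy: If the dissolved peptide is responsible, retest every lot as follows, including the reference.

1. Sonicate 10–20 mM peptide briefly in buffer without lactase, and allow three days at room temperature.
2. Centrifuge for one hour at about 400,000 g and 4 °C. Discard the liquid to remove residual monomer, and resuspend in clean buffer.
3. Only now add lactase. After 16–20 hours at 4 °C, sediment, resuspend and assay.
4. Score each lot as pellet activity / (free-lactase specific activity × scaffold mass).

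Decision: Set the limit from replicate reference scores, and question the supplier only if a gap persists. Do not age deliveries to make them pass, because aging is unreliable.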